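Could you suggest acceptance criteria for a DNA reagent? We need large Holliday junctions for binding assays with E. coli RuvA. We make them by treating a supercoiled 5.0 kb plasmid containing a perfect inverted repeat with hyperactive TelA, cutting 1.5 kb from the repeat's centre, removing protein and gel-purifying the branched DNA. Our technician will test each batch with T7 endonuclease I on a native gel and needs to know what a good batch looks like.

Write the specification around conversion of the slow band into 3.5 and 1.5 kb fragments. Junctions made this way tend to be cut into their separate arms, apparently on all four strands, even in a short digest. Demanding the classical two-arm products would make your technician discard good material.

1. Run the batch after a mock incubation. It should remain a slow band. Fragments of 3.5 and 1.5 kb in this lane could be carried over from ordinary telomere resolution.
2. Treat linear plasmid that never met TelA with the nuclease. It should stay at 5.0 kb.
3. Digest the batch, starting with 3 units for 10 minutes at 30 °C. Accept it if the first two lanes are clean and the slow band gives way to the two arm sizes, with the smaller one fainter.
4. Allow bands at 3.0, 5.0 and 7.0 kb, which come from two-strand cleavage, but do not require them.

Avoid setting a numerical ratio between the two product classes. The behaviour is known only qualitatively from one laboratory, and proportions can vary, so keep a reference batch to digest alongside each new one.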